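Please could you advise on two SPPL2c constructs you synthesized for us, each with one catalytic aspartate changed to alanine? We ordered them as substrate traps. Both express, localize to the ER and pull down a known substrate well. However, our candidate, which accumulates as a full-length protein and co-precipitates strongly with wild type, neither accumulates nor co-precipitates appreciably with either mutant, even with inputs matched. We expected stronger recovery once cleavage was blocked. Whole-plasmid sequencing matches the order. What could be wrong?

Probably nothing is wrong with the constructs, since both trap a known substrate. Your candidate may simply not be a substrate, as active protease should deplete its full-length form. I would consider these explanations, likeliest first:

1. It is a partner or regulator stabilized by binding the intact active site. Losing either aspartate would then remove both binding and accumulation, even though neither needs cleavage. Aspartate-to-asparagine mutants may preserve binding while remaining inactive, but could fail for the same reason.

2. It depends on cleavage of something else, such as a competitor for binding or a protein promoting its turnover. Active SPPL2c should then rescue binding to the mutant.

3. There is too little candidate to detect in the mutant IP. This applies only if you matched total protein or bait, in which case titrate its plasmid to equalize candidate levels.

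The clearest test is to mutate the PAL motif in transmembrane segment nine, which blocks cleavage while keeping both aspartates. Confirm normal expression, ER localization and no cleavage of your known substrate. If the candidate still binds and accumulates, proteolysis is not required. Losing both leaves the question open, since PAL mutations may also disturb binding.

Meanwhile, coexpress untagged wild type with a tagged aspartate mutant and candidate, then pull down the mutant. Restored binding favors the second explanation, although mixed protease complexes could also produce it. Accumulation without binding favors the first.

Follow with a cycloheximide chase over about eight hours, comparing empty vector, wild type and mutants, to confirm stabilization. Also check whether increasing candidate levels reduces cleavage of your known substrate, which would suggest that it occupies the active site. Inhibitors are less decisive here because they can both stop catalysis and displace a partner.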